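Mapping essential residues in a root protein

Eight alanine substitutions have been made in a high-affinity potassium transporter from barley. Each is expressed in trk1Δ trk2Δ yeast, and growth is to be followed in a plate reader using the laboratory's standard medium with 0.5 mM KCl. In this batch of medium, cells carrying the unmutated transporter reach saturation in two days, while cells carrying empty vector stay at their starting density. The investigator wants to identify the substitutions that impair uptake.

The standard medium is suitable. Low potassium causes trouble when a protein is poorly suited to uptake, so that even its working form cannot support growth. The cardiac channel hERG is an example. It needs about 5–10 mM KCl, just below the host's own growth threshold, although laboratories have mixed results and users must check that window themselves.

Here, the unmutated transporter already grows well at 0.5 mM and the empty vector does not. That is the separation the assay needs, obtained with the right strain and medium, so there is no reason to raise the potassium.

Pregrow all strains with 100 mM KCl, wash them thoroughly, and inoculate replicate wells at OD 0.05 in the 0.5 mM medium. Include both controls on each plate. Calculate the slope of ln(blank-corrected OD) against time during exponential growth, and compare each mutant with the controls. Run parallel wells at 100 mM to detect toxicity or unhealthy cultures. A mutant that grows normally there but poorly at 0.5 mM can be scored as impaired.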